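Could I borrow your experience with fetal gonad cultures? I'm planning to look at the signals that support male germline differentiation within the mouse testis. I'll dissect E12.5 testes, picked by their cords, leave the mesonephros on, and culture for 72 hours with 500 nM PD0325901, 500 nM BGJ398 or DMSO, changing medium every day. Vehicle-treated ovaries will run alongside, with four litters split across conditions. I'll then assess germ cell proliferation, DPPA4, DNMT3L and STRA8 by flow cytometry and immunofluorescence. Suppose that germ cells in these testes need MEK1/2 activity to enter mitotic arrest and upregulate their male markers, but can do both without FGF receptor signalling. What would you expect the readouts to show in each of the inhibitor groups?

I'd expect the PD0325901 testes to show failed male germline differentiation, and the BGJ398 testes to look much like the DMSO ones.

After 72 hours you're at roughly E15.5, so most germ cells in vehicle testes should be arrested in G0/G1, with strong DPPA4, DNMT3L coming up and little STRA8. BGJ398 should give the same picture. With MEK inhibited, many more germ cells should still be cycling, with a larger S-phase fraction, and DPPA4 and DNMT3L should stay low. The ovaries should be low for both male markers and show STRA8 as they enter meiosis.

STRA8 in the MEK group is the least predictable part. Some could appear, but failing to become male doesn't automatically mean entering meiosis, and CYP26B1 in the testis should still degrade much of the retinoic acid. I'd expect it to stay below the ovarian level.

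Since the whole organ sees the drug, I do wonder whether the supporting cells could turn ovarian and take the germ cells with them. That would need the inhibitors to undo Sertoli identity, though. FGF9 and MAP kinase signalling matter for that decision around E11 to E11.5, and you're starting at E12.5, choosing gonads that already have cords. By then SOX9 is established and sustained by several reinforcing inputs, including prostaglandin D2, so sex reversal over three days is very unlikely. Either drug may reduce Sertoli proliferation and leave the cords somewhat smaller or less regular, but these should remain testes. Measuring proliferation and markers within the germ cell population keeps a smaller organ from distorting the comparison.

That pattern would mean MEK1/2 activity in the testis is needed for germ cell arrest and male differentiation, whether it acts in the germ cells or through their neighbours, and that something other than FGF receptors can supply the drive from E12.5 onwards.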